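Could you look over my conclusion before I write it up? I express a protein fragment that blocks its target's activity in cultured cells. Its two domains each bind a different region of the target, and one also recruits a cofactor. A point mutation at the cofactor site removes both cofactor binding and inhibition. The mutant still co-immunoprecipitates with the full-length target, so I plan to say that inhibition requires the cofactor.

Test each target contact separately before making that claim. One surviving contact can sustain the pull-down even if your mutation destroyed the other.

Using the exact fragment from your activity assay, compare wild type and mutant against the full-length target and versions lacking each binding region in turn. Each deletion tests the contact that remains. If only wild type binds one version, the mutation also damaged a target contact, and inhibition may require that contact, the cofactor or both. Credit the cofactor only if both contacts survive individually.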